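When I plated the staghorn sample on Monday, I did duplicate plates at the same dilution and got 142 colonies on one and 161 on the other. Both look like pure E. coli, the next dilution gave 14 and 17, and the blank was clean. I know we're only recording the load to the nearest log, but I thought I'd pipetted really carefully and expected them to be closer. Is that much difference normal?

Yes, that's entirely normal, and your pipetting looks fine. Cells land in each aliquot at random, so even with perfect technique a count has a standard deviation of about its square root. At around 150 colonies that is 12 per plate, or 17 for the difference between two plates. Yours differ by 19, and you'd see a gap at least that big about one time in four.

The 14 and 17 also fit a tenfold dilution nicely. Take the mean of about 152, multiply by the dilution factor, divide by the volume plated in mL, and record your log value. The two plates are only 0.05 log apart, so there's no need to repeat anything.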